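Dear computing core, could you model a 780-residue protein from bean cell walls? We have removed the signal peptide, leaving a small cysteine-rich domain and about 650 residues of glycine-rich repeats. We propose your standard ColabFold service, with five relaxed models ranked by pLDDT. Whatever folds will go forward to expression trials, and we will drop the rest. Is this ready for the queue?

It needs one addition. You intend to drop a region on a negative result, from a method that first has to gather related examples. If the gathering step handles some kinds of input poorly, those inputs can fail for lack of data, and the failure reads like a property of the sample.

Our service gathers sequences with MMseqs2, which can leave low-complexity repeats nearly unaligned, probably because it suppresses matches of biased composition. AlphaFold2 then tends to draw extended coil, which would cost you most of your protein. The evidence comes from a silk protein, so for a plant wall protein this is only a suspicion.

We can check it by plotting alignment depth at every residue. If the repeats are already well covered, another search should add little. If they are bare, we should run Jackhmmer on the unmasked sequence against UniRef90, small BFD and MGnify, and merge the hits. We would begin with minimums of 50% coverage and 20% identity, lowering the coverage threshold if it removes relatives of your small domain, and then predict five new models. Please keep the repeats on your expression list until we have compared depth and topology from both searches.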